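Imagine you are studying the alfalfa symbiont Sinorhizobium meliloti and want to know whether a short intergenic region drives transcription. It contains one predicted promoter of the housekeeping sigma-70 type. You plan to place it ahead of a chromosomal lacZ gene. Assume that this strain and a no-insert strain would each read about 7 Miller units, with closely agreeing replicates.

**Would the tie show inactivity?**

No. In E. coli, a no-insert chromosomal reporter can read double a fragment's background, hiding a weak promoter. That warrants checking in this species.

**How would you check?**

Change the −10 element's conserved −11 adenine to thymine, keeping length and junctions. Assay intact, mutant and no-insert strains together in one host, with at least three independent cultures each.

**What would you report?**

Without the mutant, report the result as unresolved. If mutation reproducibly lowers the signal, call the region active despite the tie.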